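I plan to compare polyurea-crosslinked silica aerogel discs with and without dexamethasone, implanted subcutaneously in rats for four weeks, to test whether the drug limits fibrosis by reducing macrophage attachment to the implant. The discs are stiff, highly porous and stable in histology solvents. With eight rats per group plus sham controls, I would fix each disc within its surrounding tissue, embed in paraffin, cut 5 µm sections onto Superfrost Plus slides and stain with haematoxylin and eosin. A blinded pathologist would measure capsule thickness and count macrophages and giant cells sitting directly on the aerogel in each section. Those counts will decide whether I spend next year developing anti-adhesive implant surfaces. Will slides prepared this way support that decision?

My decision rests on cells at the aerogel surface, so that boundary has to survive preparation. Fixing the disc within its tissue protects it during removal, and solvent stability means that the disc should not dissolve in xylene. Blinding handles reader bias, while shams show the response to surgery. Haematoxylin and eosin should suffice for capsule thickness and giant cells, though single macrophages will be less certain.

Solvent stability also means that the stiff disc will still be there when the blade arrives. Wax may fill its pores, but it will not soften a crosslinked silica skeleton. At 5 µm, I expect a substantial risk of shattering or tearing away from the softer tissue. Superfrost Plus holds tissue by charge, but I cannot rely on it to hold rigid, porous fragments with little contact area once the wax is removed. Lost fragments could carry away precisely the cells I want to count.

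Could that loss simply affect both groups equally? I cannot assume so, because dexamethasone may change the capsule and tissue ingrowth that hold the interface together. A thin, loose capsule could separate more readily, producing fewer cells on the aerogel and apparently confirming my hypothesis. Blinding and extra rats would not remove that bias, and shams have no interface to reveal it. Capsule thickness might remain measurable, but the decisive count would be suspect. Resin would support disc and tissue together throughout cutting.

Dexamethasone itself also suppresses macrophage recruitment and acts directly on fibroblasts. Even an intact surface could carry fewer cells simply because fewer arrived, so I need to compare attached cells with those available nearby. A selective drop would support an attachment effect, although it would not prove that this caused the thinner capsule.

I won't base next year on these paraffin slides. I will embed in hard resin and prepare ground sections, first confirming on a pilot implant that the interface stays intact and cells remain identifiable, and I will score attached macrophages relative to those in the adjacent tissue.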